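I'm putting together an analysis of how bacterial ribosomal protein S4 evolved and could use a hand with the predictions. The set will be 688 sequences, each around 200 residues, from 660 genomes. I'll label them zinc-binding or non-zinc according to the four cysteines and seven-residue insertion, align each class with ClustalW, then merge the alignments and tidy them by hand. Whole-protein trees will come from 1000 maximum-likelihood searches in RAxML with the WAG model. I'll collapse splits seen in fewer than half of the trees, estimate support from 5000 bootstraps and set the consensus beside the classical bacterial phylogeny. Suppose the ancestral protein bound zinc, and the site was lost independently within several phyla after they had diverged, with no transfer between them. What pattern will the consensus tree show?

WAG was estimated from globular protein families, and its use assumes correctly aligned sites evolving roughly independently under a shared process. S4 is conserved enough to fit reasonably well, but its zinc site is an exception, because the cysteines are lost together. Repeated losses, reinforced by aligning the classes separately, could draw unrelated non-zinc sequences together. However, this involves about eleven of 200 positions, and RAxML treats gaps as missing data. The remaining positions should dominate, which can be checked by masking the motif.

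Branches joining the two classes within a phylum could also be reconstruction artifacts. With so short a protein, individual misplacements are likely, but error would hardly pair sequences with their own phylum repeatedly. Both convergence and class-wise alignment would tend to oppose that pattern.

The consensus should therefore group sequences mainly by phylum, with non-zinc lineages appearing in several separate places, each nested within or sister to zinc-binding relatives from the same phylum. There should be no single non-zinc clade spanning phyla. Agreement with the classical phylogeny should be best for shallower groups, while many deep branches will collapse or have low bootstrap support because 200 residues carry little information about them.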